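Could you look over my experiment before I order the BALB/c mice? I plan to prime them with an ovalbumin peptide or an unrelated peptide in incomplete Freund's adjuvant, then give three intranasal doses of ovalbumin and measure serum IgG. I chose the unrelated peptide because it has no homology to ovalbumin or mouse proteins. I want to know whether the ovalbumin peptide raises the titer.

Most people would simply compare the two peptide groups. However, an unrelated peptide can cut the later titer about threefold, even without homology or detectable immunogenicity after priming, making a useless test peptide look effective.

Order enough mice for a simultaneous adjuvant-only priming group, and give it the same ovalbumin doses. Compare log10 titers by ANOVA with Tukey intervals. Claim a boost only if your peptide exceeds both controls. If only the unrelated group drops, report suppression. Evidence on how common this is remains slim, and the extra group checks your own control.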